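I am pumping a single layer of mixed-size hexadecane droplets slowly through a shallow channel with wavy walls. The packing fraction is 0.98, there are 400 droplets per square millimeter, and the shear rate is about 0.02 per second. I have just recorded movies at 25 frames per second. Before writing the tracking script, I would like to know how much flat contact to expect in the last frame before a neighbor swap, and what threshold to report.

A quick estimate of almost zero could be wrong by a whole junction width. Your strain per frame is only 0.0008, but individual contacts need not move at the imposed pace. Expect a flat part roughly as long as a water junction is wide, which may be gone one frame later. This also happens without adhesion, so it would not show that your droplets stick.

Have the script save flat length, junction width and junction center separation for many swaps. Align the traces at the swap, locate where slow shrinkage turns into rapid collapse, and report the lengths there. Repeat with a faster camera setting and another pump rate, since the last frame alone gives only an order of magnitude. Measure equatorial packing for each recording.

The touching rule, ℓ = 2.0√((1−φ)/ρ), gives a center separation of 14 micrometers from your packing φ and number density ρ. Begin nearer 30, treating that as a thinly supported guess. It puts ℓ√ρ around 0.6, beyond the roughly 0.3 that polydisperse vertex simulations tolerate, so settle the threshold by imaging.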